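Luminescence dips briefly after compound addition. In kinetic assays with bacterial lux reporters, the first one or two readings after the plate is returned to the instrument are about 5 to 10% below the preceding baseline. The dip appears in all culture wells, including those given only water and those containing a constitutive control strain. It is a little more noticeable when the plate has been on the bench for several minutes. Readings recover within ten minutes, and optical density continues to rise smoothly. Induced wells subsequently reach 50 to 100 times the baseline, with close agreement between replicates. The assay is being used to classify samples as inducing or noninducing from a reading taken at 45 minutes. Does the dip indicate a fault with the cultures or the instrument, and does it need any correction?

No, the dip doesn't indicate a fault, and it needs no correction for this assay. It is most likely a brief temperature change while the plate is out of the reader. Bacterial luminescence depends on both temperature and oxygen supply, so cooling and a pause in shaking can lower it for a few minutes.

Your observations fit that well. The dip occurs with water alone and in the constitutive strain, grows with time on the bench, and leaves growth undisturbed. It is also over about 35 minutes before the reading you use, and a 5 to 10% change is negligible beside a 50 to 100 fold induction.

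Carry on classifying samples at 45 minutes against the water controls on the same plate, and leave the early readings in the traces. If you calculate fold change from a baseline, use the readings taken before addition, so that the dip doesn't inflate the result. Keeping bench time short and consistent will make the curves tidier, but there is no need to repeat any runs.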